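Loop deletions are meant to reveal what a loop contributes. In a DNA polymerase, a customary deletion can also clip off a hinge residue that contacts DNA. The resulting inactivity is laid on the whole loop, though the hinge alone restores function.

Alanine substitutions are meant to reveal what phosphorylation contributes. Near a binding motif they can also weaken a partner's hold, probably through lost flanking contacts, so the phosphates are overvalued. Both tools cut more widely than intended.

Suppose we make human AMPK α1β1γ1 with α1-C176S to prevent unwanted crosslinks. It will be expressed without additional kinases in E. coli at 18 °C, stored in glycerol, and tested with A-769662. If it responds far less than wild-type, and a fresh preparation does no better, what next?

Here too one alteration underlies the result, and any companion function lost with it will swell the defect. The thiol would seem indispensable for folding or drug recognition. But the equivalent of the hinge is a modification: wild-type carries about 60% autophosphorylation at β1-Ser108, which firms up the drug pocket, and C176S carries none detectable. Why is unsettled.

The mutant can still be activated, so keep the construct. Confirm the difference by blotting pSer108 against total β1, and look for synergy between A-769662 and AMP. Then give both proteins CaMKK2 and MgATP until pThr172 and pSer108 stop rising. The mutant should now respond to either activator separately.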